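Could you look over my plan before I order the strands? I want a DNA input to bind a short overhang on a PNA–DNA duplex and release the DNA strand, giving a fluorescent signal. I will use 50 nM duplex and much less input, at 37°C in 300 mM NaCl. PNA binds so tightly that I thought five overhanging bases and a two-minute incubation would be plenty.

Your input has to strip DNA away from PNA, which is much slower than all-DNA exchange despite the tight binding. Make the overhang ten bases long. The rate keeps rising past the usual six-base plateau, and even at ten it only approaches 10⁵ M⁻¹s⁻¹.

Estimate the time to 90% signal as 2.3/(kR), where R is the duplex concentration. You get about 8 minutes at best, or 26 minutes with a cautious k of 3 × 10⁴ M⁻¹s⁻¹. Few sequences support these figures, so follow yours for an hour before fixing the incubation.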